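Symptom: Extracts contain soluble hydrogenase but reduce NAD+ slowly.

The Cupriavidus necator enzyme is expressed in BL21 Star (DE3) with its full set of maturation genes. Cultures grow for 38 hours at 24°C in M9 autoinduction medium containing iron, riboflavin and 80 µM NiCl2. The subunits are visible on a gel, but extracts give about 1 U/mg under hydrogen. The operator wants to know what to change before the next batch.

A quick diagnosis of nickel starvation would send the dose upward when it may already be too high. Although BL21 imports nickel poorly, 1 µM suffices for this enzyme in M9 autoinduction, even without a permease. Doses of 25–100 µM add nothing or lower activity.

That figure is not universal. The IPTG-induced regulatory hydrogenase can improve up to 100 µM even with a permease. Findings vary between labs and the cause is unknown, so establish the dose in your own strain.

1. Estimate the minimum demand. Nickel in µM equals enzyme yield in mg/L divided by mass in kDa. Thus 20 mg/L of a 200 kDa complex holds 0.1 µM, although incomplete uptake means you must supply more.
2. Confirm that hypA and hypB are intact. Extra nickel only partly compensates for their absence.
3. Run the decisive test by growing triplicate cultures at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. Record growth, which is likely to suffer at the top dose.
4. Hold the cultures at 22–25°C and sample at 36, 38 and 40 hours. A late harvest can cost most of the activity as subunits separate.
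5. Lyse under argon with 50 mM succinate. Follow H2-dependent NAD+ reduction, including 5 µM NADH to remove the lag.
6. Calculate U/mg as (ΔA340 per minute × assay volume in mL)/(6.22 × path length in cm × mg protein).
7. Adopt the lowest dose that reaches maximum activity.

Good extracts give about 2–3 U/mg. If every dose falls well short, revisit induction, harvest and lysis. To go higher, co-express the permease HoxN1, which can double or triple activity, a benefit that extra nickel does not reproduce. Repeat the series in that strain, where 25–100 µM is likely to harm both activity and growth.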